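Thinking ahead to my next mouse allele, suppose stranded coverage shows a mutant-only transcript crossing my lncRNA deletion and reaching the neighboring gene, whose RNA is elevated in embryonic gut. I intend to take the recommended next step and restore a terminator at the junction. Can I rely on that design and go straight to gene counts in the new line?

No, I have to verify it. Lost termination signals probably explain the extensions in Hotair deletion embryos, but adding a terminator is only the first thing to try. Counts alone can't distinguish a leaky terminator from a rise with another cause.

I'll compare stranded coverage through both flanking genes in matched wild-type, deletion and terminator embryos, backed by strand-specific RT-PCR. Losing both extension and rise would support readthrough, while losing only the extension would point elsewhere. Until then, I'll report an effect of the deletion allele and leave normal function open.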